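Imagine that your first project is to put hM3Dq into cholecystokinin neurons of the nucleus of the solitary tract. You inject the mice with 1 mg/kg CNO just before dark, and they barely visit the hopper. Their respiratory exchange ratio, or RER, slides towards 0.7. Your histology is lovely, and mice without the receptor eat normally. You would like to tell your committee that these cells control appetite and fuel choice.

Before you do, ask what other mouse eats almost nothing and lives on fat. A torpid one does. A routine CNO dose can drive brainstem neurons so hard that the whole animal turns its metabolism down, exaggerating both of your readouts. Your controls cannot catch this, because the very neurons you targeted are responsible.

So go down in dose, a long way down. Give vehicle, 0.03, 0.1, 0.3 and 1 mg/kg in separate sessions. Each time, record energy expenditure, and take body temperature before injection and at two and 24 hours. Read expenditure hour by hour, since a short dip disappears in a daily average.

Now pick the lowest dose that reduces eating while leaving expenditure and temperature at vehicle levels. That dose carries your claims, and the higher ones get reported separately. It may be near 0.03 mg/kg, roughly a thirtieth of what you gave, though that figure rests on little evidence and you must find your own. If no dose separates the effects, tell your committee that they occur together.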